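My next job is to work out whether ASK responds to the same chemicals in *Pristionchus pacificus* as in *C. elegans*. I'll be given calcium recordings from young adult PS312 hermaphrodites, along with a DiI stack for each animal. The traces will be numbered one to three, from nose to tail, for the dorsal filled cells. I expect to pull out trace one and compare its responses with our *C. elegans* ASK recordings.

Trace one is probably ADF, given that cell's paired cilia and swollen ciliary base. Using it could make a difference between neurons look like a difference between species. I need an anatomical anchor, so I'll search the stacks for ADL's axon, which stays out of the commissure and divides dorsally and ventrally. It should lead to cell three, AM2. With that confirmed, I'll count forward, file trace one under AM9, and run the comparison on trace two, reporting it as AM4, the presumed ASK.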